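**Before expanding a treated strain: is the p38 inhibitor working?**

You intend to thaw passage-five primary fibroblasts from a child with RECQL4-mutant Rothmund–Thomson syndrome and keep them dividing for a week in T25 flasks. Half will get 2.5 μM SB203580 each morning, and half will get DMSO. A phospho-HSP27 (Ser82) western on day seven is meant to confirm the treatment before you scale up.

**What to expect:** Phospho-HSP27 does not drop in such cultures even with active drug, so it can falsely suggest failure. The reason is still uncertain.

**What to check:** Probe for total MK2. The DMSO lane must contain the upper, activated band. Its disappearance after treatment, with the lower band intact, confirms that SB203580 is acting, although inhibition may be incomplete.

**What to do:** If the upper band remains, check your stock and dosing. If it is gone, do not increase the concentration to suppress phospho-HSP27. Expand the cultures at 2.5 μM.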